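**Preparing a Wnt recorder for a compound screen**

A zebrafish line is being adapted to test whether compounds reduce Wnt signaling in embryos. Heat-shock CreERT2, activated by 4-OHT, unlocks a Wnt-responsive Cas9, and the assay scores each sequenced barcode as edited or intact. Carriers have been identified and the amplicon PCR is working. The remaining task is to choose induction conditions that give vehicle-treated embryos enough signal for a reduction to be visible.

**Likely obstacle:** Incomplete excision caps the signal. Each heat shock probably recombines few cells, so one may leave about four fifths of barcodes intact, and three given far apart do little better.

**Remedy:** Deliver many closely spaced pulses with the drug always present.

1. Warm embryos to 37°C for 35 minutes at 8 hours post-fertilization (hpf), then hold overnight at 28.5°C in 10 µM 4-OHT.
2. At 24 hpf, load one embryo per PCR tube in 100 µl of the same solution.
3. With lid heating disabled, program 16 repeats of 25 minutes at 37°C and 45 minutes at 28.5°C. Renew the solution after the fourth.
4. At about 48 hpf, bathe embryos in dishes of 10 µM 4-OHT for four hours, then rinse.

Keep test compounds present throughout induction, since a brief early block may not lower editing.

**What to expect:** Most barcodes in responsive tissue may be edited, with larger deletions but little added mortality. Support comes only from Notch recording, so first compare cycled, single-shock and cycled 4-OHT-free siblings by sequencing, and count survivors through day six.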